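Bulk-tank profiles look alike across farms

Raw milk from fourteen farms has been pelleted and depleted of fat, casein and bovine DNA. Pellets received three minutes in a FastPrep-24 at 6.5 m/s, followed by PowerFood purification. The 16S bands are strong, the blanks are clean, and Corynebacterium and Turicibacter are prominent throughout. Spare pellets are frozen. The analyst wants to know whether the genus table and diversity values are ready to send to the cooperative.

These cells reached the beads without any enzyme treatment. That tends to inflate Corynebacterium and Turicibacter at the expense of Staphylococcus and Streptococcus, while depressing Shannon diversity. Strong bands cannot exclude it. Not every laboratory finds this shift, so confirm it by running replicate spares through both your current procedure and this one.

1. Take up the pellet in 450 µL Solution MBL containing 100 U mutanolysin and a fixed lysozyme dose. A final 25 µg/mL is a reasonable, though unsettled, choice.
2. Hold at 37 °C and 350 rpm for half an hour.
3. Add 10 µL of 12.5 mg/mL proteinase K and shake another half hour at 55 °C.
4. Give it 10 minutes at 70 °C, then use the beads and column.

Do not assume your three-minute setting is best. Compare it with 10 seconds at 4 m/s on a digested whole-cell standard of staphylococci, streptococci, Corynebacterium and Gram-negatives, judging against its stated composition. If digestion moves the milk profiles beyond replicate variation, re-extract all fourteen before reporting.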